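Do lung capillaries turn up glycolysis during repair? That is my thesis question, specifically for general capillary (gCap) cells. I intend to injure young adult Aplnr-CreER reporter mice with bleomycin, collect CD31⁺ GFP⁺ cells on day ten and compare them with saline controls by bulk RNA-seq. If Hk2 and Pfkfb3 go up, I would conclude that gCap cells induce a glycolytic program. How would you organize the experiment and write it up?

Report the sort as gCap-enriched Aplnr-lineage endothelium, and locate Hk2 and Pfkfb3 in tissue before assigning their rise to gCap cells.

The driver gives strong enrichment, so keep it. However, in young sham and bleomycin-treated mouse lungs it also labels arterial and venous endothelium, including that of large vessels. Expect about 4% of labeled cells in sections to lie there. Those cells pass your gates, and a large induction in them could look like a modest induction throughout the sample. Finding Gpihbp1 and Npr3 won't settle it, because the labeled venous cells express both.

1. Reserve reporter lungs for sections from both groups, matching the sorted mice in age, tamoxifen schedule and harvest day.

2. Detect your leading transcripts by in situ hybridization alongside GFP. Identify veins and arteries by anatomy together with Slc6a2 and αSMA staining. Score labeled capillary, venous and arterial cells separately for each mouse. Give this step the most effort, since it shows where the response occurs.

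3. Pilot extra gates within the CD31⁺ GFP⁺ population. CD157⁻ and Kit-high are the first candidates to try.

4. Validate their purity and yield in both groups. Compare retained and rejected fractions for arterial markers and for Bst1, Slc6a2 and Amigo2 together, and count the cells recovered. A Kit-high gate may throw away activated gCap cells, so keep it only if it retains them.

5. If the gates disappoint, single-cell sequencing works, at greater cost. Deplete CD45⁺ cells from dissociated lung, sequence, cluster and map the reporter transcript. Identify veins with the same three genes and select the gCap cells computationally. This separates them from labeled arterial and venous cells even after injury.

If your hypothesis is right, labeled alveolar capillary cells will show more Hk2 and Pfkfb3 on day ten than saline controls do. With that result in hand, write that gCap cells induce these glycolytic genes.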